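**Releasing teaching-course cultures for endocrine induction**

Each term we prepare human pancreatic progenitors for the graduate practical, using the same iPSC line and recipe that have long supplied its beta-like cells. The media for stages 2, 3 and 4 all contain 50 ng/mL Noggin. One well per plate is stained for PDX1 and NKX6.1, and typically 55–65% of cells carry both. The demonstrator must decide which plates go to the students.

1. Confirm that the recipe was followed. Double-positive counts can conceal CDX2+ cells with an intestinal program when progenitors are made without BMP inhibition. Ours receive Noggin across all three stages, so the ordinary count serves.
2. Gate live single cells against a definitive endoderm control, because background staining inflates the percentage.
3. Release plates within the usual PDX1+/NKX6.1+ range, since this line and recipe reliably perform at that level.
4. Have students stain for C-peptide and NKX6.1 after induction as normal, because this records each plate's actual yield.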